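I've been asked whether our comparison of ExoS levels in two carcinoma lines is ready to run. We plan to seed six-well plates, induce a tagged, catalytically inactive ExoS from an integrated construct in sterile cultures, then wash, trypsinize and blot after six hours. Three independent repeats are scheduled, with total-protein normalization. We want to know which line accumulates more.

I notice that one band will stand for one pool of protein. That overstates the pool whenever another also gives signal, as with serum tests for the lipase inhibitor ANGPTL3, which count inactive single chains along with active assemblies. In Pseudomonas infections, trypsin-resistant ExoS can track bacterial uptake, probably because engulfed bacteria contribute their own. Equal binding then gives false reassurance about injection, and inside and outside bacteria need separate counts.

But that second pool needs bacteria, and these cultures contain none. All the ExoS will be made by the cells themselves, which is exactly what we want to measure. I'll approve the plan as written: harvest both lines at six hours, load equal protein, quantify unsaturated bands and compare the normalized values across the three repeats.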